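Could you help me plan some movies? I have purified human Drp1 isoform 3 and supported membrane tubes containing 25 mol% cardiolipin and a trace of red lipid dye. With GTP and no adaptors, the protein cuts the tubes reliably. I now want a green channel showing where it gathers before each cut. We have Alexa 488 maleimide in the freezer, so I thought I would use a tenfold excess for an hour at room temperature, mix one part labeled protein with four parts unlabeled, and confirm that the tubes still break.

I would change the label and, above all, test the fluorescent protein before you mix it with anything. Under your labeling conditions, even about one Alexa 488 per monomer essentially abolishes lipid-stimulated GTPase activity, and binding can go too. Your four parts of unlabeled Drp1 could do all the cutting, so the check would pass while the green channel underreported working scaffolds.

1. Make a monomeric EGFP fusion. GFP impairs Drp1 at either end, so try both if you can. BODIPY-FL iodoacetamide is another candidate that can preserve stimulated activity, but it raises basal activity, possibly through aggregation, and has not been shown to support severing. Check each preparation for solubility and aggregates.

2. Assay each probe alone, beside wild type. Incubate 1 µM protein with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Follow phosphate with malachite green. Divide the rate with liposomes by the rate without, and reject a ratio near one. Compare absolute rates too, since a fusion can lose over half of both.

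3. Leave the probe alone on tubes for ten minutes, wash, and confirm that it remains bound.

4. Film a probe that passes both tests. One working option is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1, on your present tubes, in the same buffer with 1 mM GTP at 25 °C.

5. In the red channel, compare the fraction of tubes cut with that for unlabeled protein at matched radii. If cutting suffers, check the tubes, then lower the probe's share. Without adaptors, fission needs about 20 mol% cardiolipin, declines above a 200 nm radius, and fails above 250 nm.

Labs have had mixed results with these probes, so let your own results in steps 2 and 3 decide.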